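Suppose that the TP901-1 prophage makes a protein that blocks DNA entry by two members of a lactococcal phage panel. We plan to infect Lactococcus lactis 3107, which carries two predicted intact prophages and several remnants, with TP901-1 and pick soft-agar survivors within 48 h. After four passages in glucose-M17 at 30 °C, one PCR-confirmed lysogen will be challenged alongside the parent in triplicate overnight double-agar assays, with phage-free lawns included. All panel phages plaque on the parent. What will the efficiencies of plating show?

My first question is what the survivors will be. TP901-1 is temperate and lysogenizes 3107, so immune lysogens should greatly outnumber spontaneous receptor mutants. Four passages dilute carried-over phage, making a PCR-positive survivor very likely a true lysogen, particularly if the PCR spans an integration junction.

Could the resident prophages confuse the comparison? They would have to lyse enough cells to spoil the lawn, or release particles that plaque on it. But being predicted intact does not mean being readily induced, and I see no inducing treatment here. Both strains carry these elements and should be immune to them. The parent already supports plaques from every panel phage, and the phage-free lawns would expose substantial lysis. Occasional spontaneous induction could not plausibly produce a large, selective loss of plaques.

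I therefore expect the efficiency of plating, lysogen titre divided by parent titre, to fall well below 1 for the two targeted phages, plausibly by orders of magnitude depending on the strength of the block. The others should stay near 1, unless they share TP901-1's repressor immunity or meet another of its defences. The assay will show the protection, though plaque counts alone won't identify DNA entry as the blocked step.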